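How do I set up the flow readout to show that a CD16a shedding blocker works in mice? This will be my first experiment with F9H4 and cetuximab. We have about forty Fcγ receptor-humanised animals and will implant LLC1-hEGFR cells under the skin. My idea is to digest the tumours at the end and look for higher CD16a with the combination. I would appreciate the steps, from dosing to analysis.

Plan to stain blood NK cells as well. In this model, the combination lowers CD16a on tumour NK cells and macrophages while still inhibiting growth, so your readout could reject an active blocker. In blood, F9H4 prevents the NK cell loss of CD16a that cetuximab causes, and seeing this costs one extra stain.

1. Assign 7–10 mice each to isotype, cetuximab, F9H4 and the combination.
2. Give 0.1 mg of each antibody intraperitoneally on days 5 and 6 after inoculation, then weekly. Follow tumour growth as your measure of efficacy.
3. On day 21, collect both blood and tumours.
4. Stain for viability, CD45.2, CD3ε, NK1.1, CD49b and human CD16. The CD16 clone must not compete with the blocker, so use 3G8 only if it is compatible.
5. Gate live CD45.2-positive, CD3ε-negative cells that carry NK1.1 and CD49b. Calculate the CD16a-positive percentage in each tissue. Do not substitute blood monocytes, which may have no loss to rescue.
6. Confirm that cetuximab alone lowers the blood NK value relative to isotype. The test depends on this, because otherwise there is nothing to prevent.
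7. Compare the combination with cetuximab alone to see whether the loss is prevented.

The cause of the tumour loss is unresolved. Internalisation or cytokines may contribute, but shedding remains possible through incomplete occupancy or during digestion. If any conclusion rests on tumour values, run blood aliquots through the digestion with and without an ADAM17 inhibitor. Fix the processing if it lowers CD16a or erases rescue. Otherwise, check blocker occupancy in the tumour before proposing other mechanisms.

Staining alone cannot prove that cleavage is blocked. For that, treat surface-biotinylated human NK cells with 5 ng/mL PMA for 4 hours, with and without 10 μg/mL blocker, and measure released CD16a.

If blood NK cells show both the loss and its rescue, report the blocker as systemically active, even when tumour CD16a is low.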